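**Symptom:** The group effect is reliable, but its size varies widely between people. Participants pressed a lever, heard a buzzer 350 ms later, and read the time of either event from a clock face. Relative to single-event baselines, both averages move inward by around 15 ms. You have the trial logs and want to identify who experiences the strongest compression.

**Possible cause:** Reporting the wrong event on about 4% of trials would produce this shift, since 0.04 × 350 = 14 ms. Averages cannot distinguish that from compression.

**Remedy:** Align untrimmed reports to the press. Build each participant's baseline normal densities, fA for the lever and fO for the buzzer, offset by 350 ms. Fit (1 − p)fA + p·fO to lever reports and the converse to buzzer reports, sharing p. Before ranking anyone, compare this mixture's AIC with those of the unchanged baselines and of causal-inference models, which merge timing signals according to their probable causal connection.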